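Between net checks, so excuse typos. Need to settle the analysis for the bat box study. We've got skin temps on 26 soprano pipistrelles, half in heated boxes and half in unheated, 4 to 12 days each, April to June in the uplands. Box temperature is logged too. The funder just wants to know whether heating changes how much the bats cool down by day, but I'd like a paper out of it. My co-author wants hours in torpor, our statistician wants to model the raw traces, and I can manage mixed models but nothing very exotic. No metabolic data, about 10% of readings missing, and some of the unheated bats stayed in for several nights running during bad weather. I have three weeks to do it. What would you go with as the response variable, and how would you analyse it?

I'd use mean daytime skin temperature, one value per bat per day, in a mixed model. It answers the funder in degrees and needs no torpor threshold.

1. In week one, plot every trace, remove shed tags and average from sunrise to an hour before sunset, using hourly means. Keep days with at least 80% coverage, checking that gaps aren't concentrated in cold spells.
2. In week two, fit heating, outside temperature, their interaction and date, plus sex or reproductive state if they vary. Use random intercepts for box and bat, with AR(1) errors across days in nlme. Leave box temperature out, since it is how heating acts. With only one box per treatment, the comparison is descriptive.
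3. Keep the days when bats stayed in, since they may be much of the effect, and report a rerun without them.
4. In week three, write up, adding hours below 28°C for your co-author, checked at 25 and 30°C. Avoid thresholds based on dusk readings or the mode, because bats that stayed cold would get low cutoffs that hide their torpor. If you want individual thresholds, a rule of thumb is each bat's 80th percentile of all readings minus 3°C, but check that the percentile falls among warm readings, especially in unheated bats.

Warm boxes also warm the tags directly, so compare readings from clearly active bats across treatments to gauge that bias, and don't claim energy savings. Modelling raw traces is better for the timing of cooling, which your statistician could take on as an extra figure.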